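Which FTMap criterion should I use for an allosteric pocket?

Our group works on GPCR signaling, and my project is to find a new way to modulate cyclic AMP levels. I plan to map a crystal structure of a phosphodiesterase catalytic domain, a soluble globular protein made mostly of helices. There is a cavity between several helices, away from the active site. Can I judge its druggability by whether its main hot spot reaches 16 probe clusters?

Yes, you can. The time to distrust that number is when you are mapping allosteric pockets within a GPCR itself. A sizeable minority of genuine sites there, including intrahelical and intracellular ones, miss 16, so people shortlist them by top-three rank in FTMap or FTSite.

What you are mapping is a soluble globular protein, exactly the kind for which the threshold was established. Being helical and acting downstream of a receptor does not change that, and low counts in GPCRs do not challenge the criterion for your enzyme.

Prepare the domain as usual, run FTMap, and find the strongest hot spot in your cavity. Read its cluster count, taking care that it belongs to the cavity and not to the active site. If it has 16 or more, the pocket meets the hot spot strength criterion and is worth following up. If it has fewer, report that it falls short in this structure, even if it ranks second or third. Apply the 16-cluster criterion as you planned.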